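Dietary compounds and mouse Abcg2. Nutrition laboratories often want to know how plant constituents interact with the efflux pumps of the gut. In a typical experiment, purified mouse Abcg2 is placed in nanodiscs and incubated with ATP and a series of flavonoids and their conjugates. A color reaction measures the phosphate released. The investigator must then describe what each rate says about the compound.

Test every compound in proteoliposomes as well as nanodiscs, and withhold the word "inhibitor" until you have measured whether it is transported. The surroundings of the protein can determine which way its activity moves.

Human ABCG2 shows why. It idles slowly in liposomes, where topotecan and estrone-3-sulfate both stimulate it. In nanodiscs it idles much faster, though still below its maximum, as the compact estrone-3-sulfate raises the rate again. The bulkier topotecan now reduces it, despite being a substrate. The likely reason is that closing around this cargo takes longer than closing empty.

On each preparation, include a drug-free sample, a known stimulator and a known inhibitor. Begin with 50 µM compound, 2 mM ATP and 10 mM MgCl₂ at 37 °C, then vary the compound concentration. Tabulate specific activities beside fold changes, and follow up decreases as well as increases by measuring ATP-dependent accumulation in vesicles.

The human evidence is sparse and may not carry over to the mouse. Verify each direction with a second reconstitution, and do not assume that larger conjugates will be the slow ones.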